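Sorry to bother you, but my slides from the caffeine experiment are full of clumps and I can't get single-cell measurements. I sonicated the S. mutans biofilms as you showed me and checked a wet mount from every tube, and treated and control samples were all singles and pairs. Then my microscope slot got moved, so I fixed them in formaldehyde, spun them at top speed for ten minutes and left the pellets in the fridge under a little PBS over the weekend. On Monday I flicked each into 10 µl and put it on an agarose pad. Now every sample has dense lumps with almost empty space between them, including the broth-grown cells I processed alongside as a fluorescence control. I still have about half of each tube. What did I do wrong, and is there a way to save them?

It's no bother, and there's a fair chance you can save them. The lumps most likely came from the hard spin followed by a weekend as a pellet. Tightly packed cells stick together, and leftover formaldehyde can crosslink them, so flicking wouldn't separate them. Your wet mounts show the sonication worked, and the clumped broth cells point away from caffeine or biofilm matrix.

Try this on part of the broth control first:

1. Bring it to about 200 µl with PBS containing 0.05% Tween 20. Pipette up and down 20 to 30 times, vortex and check a wet mount.
2. If lumps remain, bath sonicate in 30 second bursts, checking between them. If you use a probe, increase the volume to cover the tip and give short, low-power pulses on ice. Stop at singles and pairs, and check that shape and fluorescence have survived.
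3. For stubborn lumps, spin at about 100 g for a minute and keep the supernatant. This loses cells and may bias the population, so use it last.
4. If you need to concentrate them, spin at about 3,000 g for five minutes, resuspend immediately by pipetting in 20 µl, and put 1 µl on the pad.

Once it works, treat every tube identically. If some clumps persist, image more fields and measure only isolated cells, using the same exclusion rule throughout. I'd treat those results as preliminary, especially intensities, which prolonged contact with fixative can alter. If hardly any cells come free, repeat the experiment.

Next time, fix the dispersed cells in 2 to 4% formaldehyde for 15 to 20 minutes, quench with about 0.1 M glycine, and wash twice using gentle spins. Store them fully resuspended in 0.5 to 1 ml of PBS, cold and dark, and concentrate just before imaging. Checking every tube was a good habit, so just add another wet mount before making the pads.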